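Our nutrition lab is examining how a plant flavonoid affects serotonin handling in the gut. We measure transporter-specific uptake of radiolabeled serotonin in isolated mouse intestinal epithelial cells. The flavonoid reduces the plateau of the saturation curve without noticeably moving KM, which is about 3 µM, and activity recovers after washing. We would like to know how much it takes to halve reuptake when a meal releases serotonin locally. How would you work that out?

Make the serotonin surge part of the assay. Split one cell preparation among 0.15, 3 and 15 µM serotonin, and obtain an entire flavonoid dose-response curve at each. Use your previous pretreatment schedule, and stop uptake while it is still proportional to time.

Your lower plateau may seem to promise one IC50 for all conditions, but weak residual uptake pins down KM poorly. Busy transporters collect in the inward-facing conformation, and a compound that favors it can gain about threefold in potency with no convincing change in KM. You would then overestimate the amount needed after a meal.

Calculate R = IC50(0.15 µM)/IC50(15 µM), including its uncertainty. Pure noncompetitive inhibition predicts 1, uncompetitive inhibition predicts about 20, and a value clearly between them points to mixed binding.

For other serotonin levels, fit 1/IC50 = (1 − θ)/Kic + θ/Kiu, using θ = [S]/(3 µM + [S]). Here Kic and Kiu describe the idle and saturated carrier.

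Few inhibitors have been characterized this way, and rundown of ion gradients could change the shift, so confirm R in several fresh preparations.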